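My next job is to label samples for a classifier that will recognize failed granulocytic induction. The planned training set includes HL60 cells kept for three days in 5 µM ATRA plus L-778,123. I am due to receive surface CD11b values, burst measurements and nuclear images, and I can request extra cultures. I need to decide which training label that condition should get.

ATRA-induced HL60 cells under continuous L-778,123 express granulocytic mRNAs strongly while showing little surface CD11b, a weak burst and unsegmented nuclei. If I label them from the supplied measurements, I will teach the classifier that an active program is failed induction.

I therefore need independent evidence for the label. My first request is Day 3 RT-qPCR of ITGAM, ITGB2 and JAML in the combination culture and in untreated, drug-only and ATRA plus vehicle controls.

My second is a culture exposed to 5 µM ATRA and drug for just the opening 24 hours, with both then washed out. Its comparator gets the same pulse of ATRA alone. By Day 3, drug-pulsed cells develop markers and burst but keep their unlobulated nuclei. That means lobulation needs its own column and cannot define the class.

I cannot label the continuous samples mature either, because RNA does not establish function. I will hold them out until both results arrive, then, given induction and recovery, label them "program induced, surface markers and burst suppressed."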